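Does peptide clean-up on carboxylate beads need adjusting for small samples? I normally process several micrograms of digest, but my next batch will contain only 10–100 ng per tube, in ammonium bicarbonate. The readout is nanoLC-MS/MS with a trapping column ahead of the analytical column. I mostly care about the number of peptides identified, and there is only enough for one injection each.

Yes, the important change is to spike in mixed-length polyethylene glycol first. At 0.01–0.1%, it can leave you with more identifications than unprocessed digest, whereas beads alone lose some. Hydrophobic peptides benefit most.

SDS looks like the natural way to stop peptides sticking, but smaller samples tolerate less of it. You can get away with 5% at 250 ng, while 1% at 10 ng leaves only about a quarter of your identifications.

Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total. Combine 0.75 µL with 14.25 µL sample, followed by 6 µL washed beads (50 µg/µL, 1:1 hydrophilic to hydrophobic) and 399 µL acetonitrile. After mixing, allow 5 minutes standing and 2 on the magnet. Remove the liquid, give two 500 µL acetonitrile washes, and pool two 54 µL elutions in 2% acetonitrile. Centrifuge (20,000 × g, 10 minutes), then concentrate and acidify the supernatant, with 0.001% PEG 20,000 in the injection vial.

Support comes from one laboratory, so test triplicates at 0, 0.01 and 0.1% alongside untreated clean digest.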